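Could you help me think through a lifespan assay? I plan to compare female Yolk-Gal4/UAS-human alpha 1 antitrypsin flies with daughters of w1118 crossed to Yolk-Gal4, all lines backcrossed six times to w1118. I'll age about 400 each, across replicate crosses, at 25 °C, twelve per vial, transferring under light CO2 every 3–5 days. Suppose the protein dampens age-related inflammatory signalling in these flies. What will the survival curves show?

I start with what separates the two groups besides the protein. Both carry one Yolk-Gal4 copy, so driver effects should cancel, but only the experimental flies carry the UAS insertion, its marker and flanking DNA. Six backcrosses leave roughly 1–2% of unlinked donor genome, plus a linked segment. To mimic or erase a benefit, that remainder would have to shift lifespan by several days while heterozygous. That is possible but not my expectation, and UAS/+ females would check it cheaply.

Next I wonder whether making a foreign secreted protein burdens the fat body enough to reduce egg laying, which could itself lengthen life. That would probably require a noticeable fall in fecundity. This tissue already secretes abundant yolk protein, so I doubt one transgene would do it, and egg counts would reveal it. The driver acts in adult females, so developmental differences should be small.

Would the CO2 effect really cancel? It might not if one genotype recovered much worse, but brief, light exposure every few days is mild, and I see no particular reason for such a difference.

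Since chronic immune activation contributes to fly ageing, I expect the antitrypsin females' curve to shift modestly to the right. The curves should overlap early and separate in middle to late life, with a higher median lifespan, perhaps by 5–15% as a rough guess. About 400 flies per group should resolve that, although survival alone would not establish reduced inflammation as the cause.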